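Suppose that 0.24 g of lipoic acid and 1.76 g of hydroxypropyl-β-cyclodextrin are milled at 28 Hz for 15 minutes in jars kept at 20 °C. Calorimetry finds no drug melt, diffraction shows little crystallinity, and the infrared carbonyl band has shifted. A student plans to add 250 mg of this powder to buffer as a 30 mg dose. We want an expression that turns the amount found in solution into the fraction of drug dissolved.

First measure the intact drug fraction, L. Sonicate several fresh portions in 1:1 methanol and water, filter, and assay by HPLC at 215 nm alongside unmilled mixture.

The need follows from the powder's history. The recipe sets a nominal fraction L₀ = 0.12. Impacts heat and shear the drug locally despite the thermostat, leaving a proportion R intact. With moisture unchanged, L = RL₀. None of the three solid-state measurements supplies R, because degradation can mimic complexation.

A powder mass m thus contains mRL₀ of drug. If a fraction f dissolves, the solution holds A = fmRL₀. Dividing by the nominal dose gives A/(mL₀) = fR, which confuses survival with dissolution. The correct expression is f = A/(mL), and a dose D requires m = D/L. As a check, A plus undissolved drug must equal mL.

Losing roughly two-fifths is possible, which would raise 250 mg to about 420 mg. That magnitude has limited support, so use your own R. If longer extraction and jar rinses cannot explain a large deficit, try spray-drying or freeze-drying, since increasing m also increases any degradation products.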